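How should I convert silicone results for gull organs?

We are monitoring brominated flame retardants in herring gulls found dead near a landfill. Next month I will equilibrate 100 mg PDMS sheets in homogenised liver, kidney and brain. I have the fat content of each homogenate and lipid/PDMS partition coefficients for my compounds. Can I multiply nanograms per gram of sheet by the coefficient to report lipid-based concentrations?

Weigh every sheet before and after exposure, and correct its result for its own gain. Fat enters PDMS with flame retardants dissolved in it, so your proposed calculation reads high. With a coefficient near 23, a gain of just 1% adds about 23%.

Start with solvent-cleaned, dry sheets and a microbalance. On retrieval, wipe them, give them a quick water rinse and dry them before the second weighing. Then calculate:

f = (final mass − initial mass)/initial mass

Lipid-based concentration = KA/[m(1 + Kf)]

Here A is the amount extracted minus the blank, m is the initial mass, and K is your coefficient.

Don't estimate f from your fat contents or reuse the liver value elsewhere. Organs can differ twofold or more, in an order that fat content does not predict. Brain may give only half the gain of the leaner kidney.

That expectation rests on limited marine mammal evidence, so establish the gains afresh for gulls. Run replicate sheets and procedural blanks to see whether you can resolve a few tenths of a milligram.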